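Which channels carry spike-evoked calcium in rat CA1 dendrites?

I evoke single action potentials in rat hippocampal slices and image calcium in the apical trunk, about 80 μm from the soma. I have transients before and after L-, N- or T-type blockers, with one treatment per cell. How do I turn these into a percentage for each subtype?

Best answer: The usual calculation is 1 − drug/control, but it fails if the drug alters the dendritic spike, which drives all the other channels too.

In proximal apical dendrites of mouse layer-5 pyramidal cells, ML218 plus NNC 55-0396 lowers the spike, so losing a third of the calcium does not establish substantial T-type entry. N-type block there raises calcium, because BK potassium channels lose their trigger and the spike widens. Findings vary between labs, and CA1 could differ in size or direction, so test your own preparation.

For each blocker, image voltage at your 80 μm site with identical drug delivery. Compare spike height and peak-aligned shape across 8–10 cells.

If calcium rises or the spike widens early, block BK with 1 μM iberiotoxin, add the blocker, and calculate 1 − (signal with both)/(signal with iberiotoxin). A rise that becomes a fall supports coupling, although that estimate describes a broadened spike.

If the spike shrinks, leave the share unresolved and try a chemically unrelated blocker. Until you have voltage data, call your percentages drug-sensitive fractions that may include spike changes.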